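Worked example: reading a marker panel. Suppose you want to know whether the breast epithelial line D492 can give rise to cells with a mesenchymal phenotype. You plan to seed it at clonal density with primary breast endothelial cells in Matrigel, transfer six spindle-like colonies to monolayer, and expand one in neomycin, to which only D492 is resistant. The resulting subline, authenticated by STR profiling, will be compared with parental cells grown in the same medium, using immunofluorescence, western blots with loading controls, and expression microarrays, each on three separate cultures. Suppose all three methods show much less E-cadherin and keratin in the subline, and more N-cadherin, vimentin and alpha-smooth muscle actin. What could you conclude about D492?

The comparison sets the descendants of one colony against a whole parental population, so the two differ in clonal history as well as in phenotype. Three cultures of that subline all inherit its peculiarities, and these will not cancel on averaging. That would matter if the aim were to describe the typical spindle-like colony or to estimate how often conversion occurs. The question, however, is whether D492 can produce mesenchymal cells, and one authenticated clone is enough to show that. Ordinary clonal variation might shift individual markers, but a coordinated loss of epithelial markers and gain of mesenchymal ones is the very phenotype being sought.

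The subline has also been exposed to primary cells that the parental culture never met. Endothelial cells or accompanying fibroblasts could supply vimentin and N-cadherin while lacking keratin, but they would have to dominate the culture to explain the whole profile. Neomycin selection and a matching STR profile effectively exclude that.

Selection and extra passaging are further differences, yet neither is likely to create a false marker switch in an already resistant line. The medium is matched for the comparison, and agreement among cell staining, protein and RNA measurements, with markers moving in opposite directions, cannot reasonably be attributed to loading or normalization.

The conclusion is that D492 can give rise to cells with a mesenchymal phenotype, consistent with an epithelial-to-mesenchymal transition, and that this phenotype persists through expansion in monolayer. The result does not establish that every spindle-like colony has the same profile, or whether endothelial cells induced the change or favoured a rare existing variant, but neither point is needed to answer the question.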